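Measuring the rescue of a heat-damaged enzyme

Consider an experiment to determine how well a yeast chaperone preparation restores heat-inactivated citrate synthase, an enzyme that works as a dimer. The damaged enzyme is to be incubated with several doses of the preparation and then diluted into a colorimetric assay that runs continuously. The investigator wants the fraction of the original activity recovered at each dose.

The natural first move is to draw a tangent at the start of each progress curve. This is sound provided that the curve is linear from the beginning. It fails for rabbit GAPDH refolded with trigger factor, where the chaperone retains largely folded subunits and competes with their assembly. The resulting lag lengthens with dose, so early rates overlook recoverable enzyme. That behavior cannot be assumed for citrate synthase and yeast chaperones, and only their own curves will tell.

Run extended assays, beginning with the largest dose. Where a curve bends upward, continue to a sustained straight portion, and divide the steepest linear slope by that of the same amount of unheated enzyme.

This ratio might still decline with dose. Split a low-dose sample that lags, and add chaperone to one assay to reproduce the greatest carryover, with unheated enzyme treated in parallel. A depressed final slope requires uniform carryover or a yield stated as a lower bound. Otherwise, report late slopes for curves that lag and initial slopes for those that do not.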